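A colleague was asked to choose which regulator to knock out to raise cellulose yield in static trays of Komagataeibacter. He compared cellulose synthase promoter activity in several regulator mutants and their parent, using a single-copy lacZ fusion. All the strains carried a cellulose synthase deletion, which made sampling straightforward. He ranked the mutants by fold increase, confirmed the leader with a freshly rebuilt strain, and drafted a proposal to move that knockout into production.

The ranking cannot yet support the proposal, because production cells make cellulose. Blocking polysaccharide synthesis can give a regulator an apparent effect of about twofold that nearly vanishes in intact cells. A parent with the same deletion does not protect against this interaction, and a rebuilt strain simply reproduces it.

He should remake the parent and candidate reporters with cellulose synthesis intact, then grow them in the production medium, unshaken and at tray temperature. He should collect pellicle and liquid together and disperse them completely, checking biomass against total protein if fragments remain. The candidates should then be ranked by mutant divided by parent in these strains, with confidence intervals and absolute differences. A ratio near one removes the transcriptional argument for that knockout, although it could still affect yield by another route.

His original strains, grown alongside, provide a separate interaction test through a two-way ANOVA on log activity. This distortion is documented only narrowly and may be absent here. If the ratios agree within a usefully narrow interval, he can keep the convenient background for that comparison.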